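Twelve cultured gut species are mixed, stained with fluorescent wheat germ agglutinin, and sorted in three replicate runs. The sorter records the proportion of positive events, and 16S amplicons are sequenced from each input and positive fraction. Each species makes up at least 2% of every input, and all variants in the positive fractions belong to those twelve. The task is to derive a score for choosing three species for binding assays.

Suppose N cells pass through the sorter. A species with input share u contributes N × u of them. If a proportion f of all events is positive, and the species has share p of that fraction, it contributes N × f × p positive cells. Dividing its positive cells by its total cells gives its estimated binding probability, f × p / u.

The division works only when u is well measured. In a natural community, a rare binder or a stray cell that binds can have no input reads and still appear after sorting. Dropping it protects the calculation but loses a candidate, so recurring taxa of that kind need an unscored list and a test in pure culture.

Here, everything recovered by sorting belongs to a species with u of at least 0.02. No denominator is missing, and an input filter removes nothing. One ranking therefore covers all the candidates.

Calculate the score for each run, average by species, and check that the means do not simply follow input abundance. Take the top three into individual staining assays, with unstained and competing-sugar controls.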